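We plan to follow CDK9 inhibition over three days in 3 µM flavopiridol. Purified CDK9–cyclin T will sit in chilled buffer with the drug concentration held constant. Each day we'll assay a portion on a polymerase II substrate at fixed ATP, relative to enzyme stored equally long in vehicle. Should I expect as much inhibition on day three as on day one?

Many would worry about enzyme losing activity in storage, but your equally aged control accounts for that. Prolonged exposure raises another question, because responses often shrink when a subject has time to compensate. Poorly coordinated mice, for instance, can match normal ones on a rotating rod after earlier sessions, possibly through practice. In zebrafish given flavopiridol daily, target phosphorylation can recover within three days while Cdk9 protein rises, so expression studies need activity and RNA measured both early and late.

Such adjustment requires living cells, however, and your enzyme is purified. Nothing in the tube can make more kinase, recruit another or expel the drug. Expect similar fractional inhibition throughout, and run the assays as planned.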